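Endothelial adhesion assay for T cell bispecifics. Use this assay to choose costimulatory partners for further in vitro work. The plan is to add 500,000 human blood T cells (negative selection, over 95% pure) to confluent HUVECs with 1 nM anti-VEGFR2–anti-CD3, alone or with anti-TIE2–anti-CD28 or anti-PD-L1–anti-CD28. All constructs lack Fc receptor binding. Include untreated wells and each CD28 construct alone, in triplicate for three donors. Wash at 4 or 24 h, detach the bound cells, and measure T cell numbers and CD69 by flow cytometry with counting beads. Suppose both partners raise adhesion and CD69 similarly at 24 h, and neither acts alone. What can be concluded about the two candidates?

Let's draw what this assay needs: a T cell receiving a CD3 signal from an endothelial surface that also anchors the CD28 construct. Bispecific assays usually use tumour lines with abundant, stable antigen, so we should ask whether HUVECs provide an adequate anchor. They express VEGFR2 and TIE2, while PD-L1 is modest at rest and rises with interferon gamma from activated T cells. The PD-L1 partner could therefore start later and catch up by 24 hours. That would affect a claim of equal potency, but it would not undo the observed enhancement, and our 4 hour wells can reveal a lag.

We should also remember that a PD-L1 arm may block PD-1 signalling or bind activated T cells. For blockade alone to explain the result, PD-1 would have to restrain these freshly isolated cells strongly within a day. Costimulation is the likelier main contributor, and separating the two can wait for follow-up work.

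Could purification have created the effect? We have removed monocytes, B cells and natural killer cells, which might alter its size in blood. But the proposed mechanism needs only T cells and endothelium, the constructs do not bind Fc receptors, and every arm uses the same preparation. Removing accessory cells makes the added CD28 signal easier to attribute, which suits this screen.

So we can conclude that both candidates enhance T cell adhesion and activation in a way that depends on the CD3 bispecific, with no detectable activity alone under these conditions. Both deserve further in vitro work, and the 24 hour data give us no reason to prefer either. Similar results at one dose do not establish equal potency or tumour vessel selectivity, so we would rank them next by dose titration, early kinetics, cytokine release and endothelial damage.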